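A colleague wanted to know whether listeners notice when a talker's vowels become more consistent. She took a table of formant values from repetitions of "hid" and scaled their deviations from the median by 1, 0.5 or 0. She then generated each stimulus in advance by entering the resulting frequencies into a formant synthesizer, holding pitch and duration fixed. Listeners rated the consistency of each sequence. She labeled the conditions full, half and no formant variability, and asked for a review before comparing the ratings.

The labels are sound. I would question them if a processor had been estimating and shifting live speech, since its errors can leave substantial deviation even at gain 0. In that case, the gain should be chosen by measuring the output audio. Here, however, each sound was built directly from specified frequencies, so there was no live vowel to track and cancel. At zero, every token has the same formants by construction. She can keep the three levels and proceed with her usual within-listener comparison of ratings.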